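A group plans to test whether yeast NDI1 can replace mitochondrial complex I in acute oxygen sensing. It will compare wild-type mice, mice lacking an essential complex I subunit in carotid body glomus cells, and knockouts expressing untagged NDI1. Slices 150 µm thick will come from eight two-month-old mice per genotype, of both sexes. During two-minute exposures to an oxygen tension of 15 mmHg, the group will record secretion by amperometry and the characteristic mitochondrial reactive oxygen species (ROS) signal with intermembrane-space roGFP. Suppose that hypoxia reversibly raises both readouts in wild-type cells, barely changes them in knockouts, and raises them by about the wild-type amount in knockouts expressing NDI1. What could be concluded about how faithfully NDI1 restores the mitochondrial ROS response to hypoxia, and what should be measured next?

At face value, matching responses suggest that NDI1 restores normal mitochondrial ROS signalling. Several alternatives are weak. Reversibility argues against bleaching or deteriorating slices, ratiometric roGFP is largely insensitive to physiological pH changes, and the unresponsive knockouts argue against both a direct effect of hypoxia on the probe and substantial residual complex I. Probe saturation could make unequal responses look alike, but is easily checked.

The larger assumption is that one compartment speaks for the whole mitochondrion. The inner membrane separates two differently regulated redox pools, and the probe reports only the intermembrane space. Complex I releases ROS mainly towards the matrix, whereas complex III releases them to both sides. Matrix ROS can therefore fall during hypoxia even while the intermembrane signal rises.

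That matters because NDI1 is a different enzyme. It oxidises matrix NADH and reduces ubiquinone, but pumps no protons and lacks the ROS-producing sites of complex I. By resupplying electrons to complex III, it could restore the intermembrane signal and secretion while leaving the matrix response absent, exaggerated or reversed. Nothing in the proposed recordings tests this possibility, and normal secretion cannot exclude it.

The justified conclusion is that NDI1 restores hypoxic secretion and intermembrane-space oxidation at this stimulus, so neither strictly requires intact complex I. That reading would be fairly secure, but would not establish that the whole ROS response is normal, or that ROS cause secretion.

The next measurement should be matrix-targeted roGFP in all three genotypes under the same two-minute exposures, comparing resting oxidation and the direction, size and time course of the response. Recordings with either probe should end with full reduction and oxidation to calibrate the range. A reversible fall in matrix oxidation is expected in wild-type cells. Whether NDI1 reproduces it is uncertain, and the claim of faithful restoration should wait on that result.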